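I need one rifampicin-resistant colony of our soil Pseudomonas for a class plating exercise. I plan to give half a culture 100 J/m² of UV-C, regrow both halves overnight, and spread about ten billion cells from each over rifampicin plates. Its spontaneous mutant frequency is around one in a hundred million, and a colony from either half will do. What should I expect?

You are using one heavy exposure, and treatments that strong can return less than gentle ones because they destroy some of what they make. Some pseudomonads show hardly any induction at 100 J/m² but plenty at 5 J/m², probably owing to excessive killing at the higher dose. Your irradiated half may well do no better than the other.

That would mislead you if you were judging mutability, or whether the strain has the error-prone polymerase Pol V. But you only need a colony, and the untreated half alone should give on the order of a hundred. Go ahead as planned, pick a well-separated colony and restreak it on rifampicin.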